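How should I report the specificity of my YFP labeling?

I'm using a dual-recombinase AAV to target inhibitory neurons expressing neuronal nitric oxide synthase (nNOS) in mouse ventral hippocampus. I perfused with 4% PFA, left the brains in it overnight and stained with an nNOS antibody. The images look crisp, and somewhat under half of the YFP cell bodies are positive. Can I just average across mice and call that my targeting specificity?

That average would treat every unstained cell as a targeting error, although many may contain nNOS your antibody cannot see. Fixing in 4% PFA can cost you around half of your positives.

Repeat with a brief fix in 1% PFA in 0.1 M phosphate buffer at pH 7.4. Dropping the overnight step may not be enough, so drop the 4% perfusion too. Timing isn't established, but you can try fresh blocks at 4°C for one, two and four hours, then use the quickest that holds YFP and structure throughout. Wash straight away and embed in agarose for cutting. The evidence is slim, so run your 4% sections in the same staining batch to see the difference yourself.

Quote 100 × double-positive somata / total YFP somata for each mouse, with its fixation. Say "at least," because some cells show nNOS only in their processes. Expect real pyramidal staining too, and use thin confocal planes to avoid counting it. To test leakage directly, inject mice missing one recombinase or the other.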